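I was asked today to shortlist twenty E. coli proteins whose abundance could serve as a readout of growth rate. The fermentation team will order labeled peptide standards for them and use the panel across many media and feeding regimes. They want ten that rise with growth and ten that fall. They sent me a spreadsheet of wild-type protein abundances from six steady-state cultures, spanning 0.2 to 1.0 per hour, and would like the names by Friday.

The natural first move is to fit this spreadsheet and take both ends of the ranking. But those ends are enriched for lucky errors and responses to these particular media. A slope from one source may not even keep its sign in another, and we could buy standards for useless markers.

So I need dependable slopes first. I'll gather all wild-type, steady-state datasets with at least a twofold spread in growth rate and convert them to copy fractions. I'll fit ln(fraction) against growth rate inside each, with three conditions at minimum, so that laboratory offsets stay out of the slopes. Proteins covered by most sources get the score Σ(k/SE²)/Σ(1/SE²), where k is a slope and SE its standard error. I must check that no tiny dataset captures the weight by chance.

Then I'll redo the scores on about 100 random selections of conditions at each of several sizes. If the shortlist keeps changing near full size, it is provisional. I'll favor large scores whose direction agrees across sources, because the panel must work in many environments.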